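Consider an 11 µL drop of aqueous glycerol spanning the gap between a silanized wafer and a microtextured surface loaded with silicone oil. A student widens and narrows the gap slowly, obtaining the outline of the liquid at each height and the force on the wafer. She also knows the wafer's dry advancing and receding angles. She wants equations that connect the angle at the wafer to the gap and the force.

Begin with where the oil goes. It can cloak the drop and reach the wafer. The texture retains a continuous film, but oil that only partly wets the wafer collects in a ridge whose edges can pin.

1. Balance the horizontal tensions on a small ridge. The oil–gas interface pulls outward with γog cos θog. The oil–drop interface pulls inward with γod cos θod, and the cloaked surface pulls inward with γ cos θ. Thus γ cos θ = γog cos θog − γod cos θod, where θ is the apparent angle and both oil angles are measured through the oil at the plate.
2. On the infused surface, set both oil angles to zero. Then cos θ = (γog − γod)/γ is constant, and that end slides freely.
3. On the wafer, the oil angles are finite and can vary while the edges stay pinned. Setting them to zero would wrongly fix θ, and the dry limits describe a contact line without oil.
4. Impose constant volume. Changing the gap must change the shape, so the infused end takes nearly all the sliding while the wafer's angle falls on stretching and rises on compression. Expect a sloping loop without plateaus, roughly twice as wide in angle as the dry range. That size is empirical.
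5. Measure γ with a cloaked pendant drop, obtain the two oil tensions, and estimate θog from oil on the wafer. At each height, solve cos θod = (γog cos θog − γ cos θ)/γod.
6. Add the vertical tension and Laplace pressure contributions to obtain F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using the wafer's contact radius and signed principal curvature radii. Compare this with the sensor.

These equations take measured angles as inputs, so they do not prove that a ridge exists. Check transfer with dyed oil, and look for a wider sessile drop angle range after oil arrives. Fast motion or a solid that sustains an oil film may behave differently.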